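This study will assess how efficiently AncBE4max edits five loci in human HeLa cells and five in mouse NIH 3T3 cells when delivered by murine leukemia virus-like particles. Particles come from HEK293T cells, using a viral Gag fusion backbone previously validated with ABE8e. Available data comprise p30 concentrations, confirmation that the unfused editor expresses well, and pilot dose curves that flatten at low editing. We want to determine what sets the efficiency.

The primary analysis will test editor supply, because native Gag codons can restrict fusion production despite these controls. We will compare parallel preparations differing only in human codon optimization of the fusion's Gag, with the helper unchanged. Loading will be calculated as editor divided by p30, both measured by ELISA. Following dose curves, matched-dose editing will be paired by locus within each line, since gains vary and prior evidence is limited. Joint increases will indicate limiting supply. Deaminase activity and repair will be investigated if loading rises without improved editing.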